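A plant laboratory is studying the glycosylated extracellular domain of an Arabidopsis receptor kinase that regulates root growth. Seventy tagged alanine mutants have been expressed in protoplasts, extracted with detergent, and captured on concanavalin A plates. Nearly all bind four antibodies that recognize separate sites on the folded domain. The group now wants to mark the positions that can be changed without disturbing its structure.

Data like these arise after two handling steps: detergent removes the receptor from its membrane, and lectin retains molecules with suitable glycans. These steps may alter epitope exposure or select a subset of molecules, so good binding on the plate cannot establish tolerance.

Before marking any position, stain fixed, permeabilized protoplasts with the same antibodies and read them by flow cytometry. Above all, include the mutants that passed, since any missed defects lie among them.

Titrate both assays into the linear range with wild type. Express binding as 100 × (mutant − mock)/(wild type − mock), and set aside mutants whose tag signal is below about 40% of wild type. In each format, flag possible global misfolding when all four antibodies fall below 50%. Replicate disagreements and check them against surface delivery.

A region can yield several times more flags on cells, although the evidence is narrow and formats often agree. Compare region by region, treating neither assay as ground truth. Until then, report only that binding was retained after solubilization and lectin capture.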